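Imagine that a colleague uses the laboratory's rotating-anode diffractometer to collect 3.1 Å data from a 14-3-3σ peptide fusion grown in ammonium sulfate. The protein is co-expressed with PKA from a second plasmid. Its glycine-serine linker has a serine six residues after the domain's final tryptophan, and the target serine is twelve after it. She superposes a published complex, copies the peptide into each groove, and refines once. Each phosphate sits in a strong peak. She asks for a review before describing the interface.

Copying a known complex is the usual shortcut, but it assumes the very residue and direction that the map needs to establish. In these fusions the linker can lie backwards in a neighboring dimer's groove, with an apparently phosphorylated serine in the pocket. Sulfate can also supply a strong peak there. Reversed binding is known from just one low-resolution structure, so her motif is still the leading candidate.

The main job is to connect each groove to a folded domain. She should proceed as follows.

1. Remove the peptides, refine, and calculate a map without them. Display symmetry mates, since a tail often binds another dimer.

2. Trace each tail from the conserved C-terminal tryptophan, numbered zero. Judge every groove separately, as some may contain sulfate alone.

3. Measure from the tryptophan's alpha carbon to that of the pocket residue. The maximum for position n is 3.8 × n Å, giving 22.8 Å for her linker serine and 45.6 Å for her target. A gap beyond 22.8 Å excludes that tail's linker serine. A smaller one excludes neither, because a longer tether can loop.

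4. Where density is weak, build each candidate forwards and backwards, refine all four models identically, and compare omit maps.

5. Keep the target if it binds forwards. Otherwise, locate the phosphates by mass spectrometry. If the target lacks phosphate, improve its phosphorylation first. If the linker carries phosphate, try replacing its serines. If it carries none, retrace and try crystallizing without sulfate.

Any new construct can use glycine or alanine in place of linker serines as a cheap precaution, keeping the spacing and the native threonine after the tryptophan. For the present crystal, she should report any groove she cannot check as ambiguous, and describe the interface from those where the target traces correctly.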